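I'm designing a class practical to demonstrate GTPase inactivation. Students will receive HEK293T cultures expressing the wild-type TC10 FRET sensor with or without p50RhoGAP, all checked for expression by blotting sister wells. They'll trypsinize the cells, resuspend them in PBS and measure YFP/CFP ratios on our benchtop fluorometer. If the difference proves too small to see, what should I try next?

Most people would suspect missing GAP protein, but your blots cover that. I'd look at what the cells go through on the way to the instrument, because anything alive may respond to handling before you can measure it. One engineered line used in patch clamping gets so blistered by fresh medium and pipetting that electrodes struggle to seal.

In your practical, the harvest does the GAP's job for it. This sensor is close to maximally active in attached HEK293T cells, and trypsinization alone returns it to baseline. Both samples would read low, and students would decide that p50RhoGAP does nothing.

Have them measure attached cells at about 48 hours, by bottom-reading plate reader or widefield ratio imaging. Excite near 433 nm, subtract a sensor-free blank, and divide emission at 527 nm by that at 475 nm, with active and inactive mutants marking the limits. If you only have cuvettes, keep the trypsin and demonstrate activation by a TC10 GEF instead.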